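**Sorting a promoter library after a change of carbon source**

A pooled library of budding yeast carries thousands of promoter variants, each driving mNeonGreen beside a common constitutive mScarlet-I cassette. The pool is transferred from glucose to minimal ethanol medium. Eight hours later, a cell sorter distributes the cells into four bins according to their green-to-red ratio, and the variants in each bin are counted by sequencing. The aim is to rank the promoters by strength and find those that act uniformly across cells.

A cell's fluorescence depends on its internal pH as well as on how much reporter it contains. Following glucose withdrawal, part of a yeast population acidifies strongly. Although the commonly quoted pKa values of these proteins are similar, those reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. The fluorescent fraction is approximately 1 / (1 + 10^(pKa − pH)), so at pH 5 the ratio falls to about a third. This estimate is only illustrative, and the controls below show whether the effect matters in a given host.

The sorter will therefore send acidic cells to lower bins than their promoters warrant, making uniform variants look variable. Reversing the colors sends those cells too high, and rescaling to a control median leaves them misplaced. Because sequencing cannot undo the sorting, change the design beforehand.

1. Build the library with **mScarlet-I as the reporter**, and confirm that a few known promoters still respond properly to a known stimulus.
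2. Gate out doublets and budding cells. Define the sorting parameter as **red fluorescence height divided by forward-scatter height (FSC-H)**.
3. Transfer constitutive controls for both colors into the same medium. Red should correlate with FSC-H, and red/FSC-H should form one peak. A split in constitutive green shows that green bins cannot be trusted.
4. Coexpress pHluorin2 in representative red strains, omitting mNeonGreen because their spectra overlap. Divide violet-excited by blue-excited green emission, with lower values indicating more acidic cells.
5. At about four and eight hours, fit a two-component Gaussian mixture to that signal and compare red/FSC-H between the groups. Remaining differences may be biological, although the groups also differ in growth.
6. Sort on red/FSC-H and sequence the bins.

Size captures only part of the variation in general expression, so retest leading variants individually. Acidic cells also recover less well, and regrowing the bins may underrepresent them.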